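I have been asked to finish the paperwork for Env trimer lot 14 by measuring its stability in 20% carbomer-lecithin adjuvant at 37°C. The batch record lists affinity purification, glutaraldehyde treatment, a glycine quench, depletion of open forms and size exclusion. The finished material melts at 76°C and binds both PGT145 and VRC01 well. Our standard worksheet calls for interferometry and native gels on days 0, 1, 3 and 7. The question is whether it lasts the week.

A hasty forecast based on the adjuvant alone would write this lot off by day three and spend the material on hourly samples. That rapid, joint loss of apex and CD4-binding-site signal is a concern for unfixed trimers in carbomer-lecithin. Lot 14 has been cross-linked with glutaraldehyde, and fixed trimers can be expected to last about a week in this adjuvant. It is the fixation that reassures me, since a melting temperature alone would not.

I will follow the worksheet as written. On days 0, 1, 3 and 7, I will measure PGT145 and VRC01 within the linear range and calculate 100 × response / starting response for each. The reference will be the finished lot before adjuvant or warming, so any binding lost during fixation is not counted as decay. I will record open-form antibody binding directly and look for a persistent trimer band on the gels.

Only a few fixed trimers underlie my expectation, so I will sign off on the measured day-seven result. The schedule needs no change.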